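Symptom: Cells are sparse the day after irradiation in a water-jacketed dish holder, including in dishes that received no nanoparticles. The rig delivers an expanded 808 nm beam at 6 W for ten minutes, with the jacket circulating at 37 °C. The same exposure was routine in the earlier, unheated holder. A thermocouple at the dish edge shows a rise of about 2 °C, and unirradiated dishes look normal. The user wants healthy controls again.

Likely cause: The power is too high for cells that start at 37 °C. They may withstand only a fifth to a third of what they tolerate at room temperature, so the limit could now be near 1.2–2 W. A small reduction is unlikely to help.

Do not clear the laser because a thermal dose calculated at 39 °C looks trivial. A probe outside the beam may miss hotter conditions at the cell layer, and damage begins around 41–45 °C. This explanation is plausible but unproven, so let cell survival decide the setting.

Remedy:

1. Prepare particle-free dishes of every line you use. Bring them to 37 °C in the jacketed holder, with the working volume of medium.
2. Begin at a tenth of the old power. Expose separate dishes for ten minutes at 0.6, 1.2, 1.8, 2.4 and 3 W. Hold unirradiated dishes in the holder equally long.
3. After 24 hours, run a metabolic assay. Subtract the blank from all readings, then divide each irradiated value by the unirradiated value.
4. Count cells and apply a death stain. Staining alone can miss the loss, because the remaining cells may all be alive.
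5. Adopt a power below the first drop in your most sensitive line. Require, for example, 90% viability in three independent experiments, since a nonsignificant difference can hide real loss. If 0.6 W fails, go lower.
6. Establish a nontoxic particle concentration without the laser. Load the cells and rinse off unbound particles.
7. Compare untreated, laser-only, particle-only and combined dishes. Only the last should lose viability. The lower power may still kill loaded cells well, because they also start warmer.

Log the starting temperature and irradiance, which is power divided by beam area. The expected reduction rests on limited cell-culture evidence, so repeat the titration whenever the beam, duration or heater changes. It does not define safe exposure in tissue.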